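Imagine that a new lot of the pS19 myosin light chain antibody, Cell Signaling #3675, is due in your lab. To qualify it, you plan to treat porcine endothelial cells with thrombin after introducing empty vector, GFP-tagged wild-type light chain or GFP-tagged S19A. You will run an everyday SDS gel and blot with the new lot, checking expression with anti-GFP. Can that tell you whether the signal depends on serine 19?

There is a circumstance in which S19A should make you pause. The mutant still takes a phosphate at threonine 18, and the dual-site antibody, #3674, detects it on blots from these cells. Anyone who believes that antibody's label counts two phosphates where there is one, and it takes a Phos-tag gel to get the number right.

Now look at which vial we are testing. It is #3675, directed at phosphoserine 19. This antibody loses its signal on S19A, just as you would predict, and we are not asking it to count anything.

So load equal amounts of the three lysates. Check with anti-GFP that the two fusions are expressed at similar levels, and then examine that same position on the phospho-blot. A good lot will show wild type and leave S19A blank. Do not be distracted by a band near 20 kDa that also appears with empty vector, because that is the cells' own light chain. Run the everyday gel, and if you see this pattern, accept the lot for these blots.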